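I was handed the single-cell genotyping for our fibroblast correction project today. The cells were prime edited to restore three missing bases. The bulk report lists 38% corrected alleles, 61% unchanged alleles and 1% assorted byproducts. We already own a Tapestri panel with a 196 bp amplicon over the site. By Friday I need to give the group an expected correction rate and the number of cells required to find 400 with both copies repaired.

Most people would start by carrying the bulk 38% straight into the plan, so I will check whether anything here prevents that.

It can fail when many edits are deletions longer than about 40 bp. In a short droplet amplicon, those can leave products under roughly 170 bp that go uncalled despite intact primer sites. The boundaries are not well established, but with such a sample I would budget on the small edits only.

Our edit adds three bases, so corrected and unchanged products are practically the same size. Even if every byproduct were a long deletion, only 1% of alleles would be involved. I have no reason to discount anything, and I will quote about 38% using the panel we own.

That leaves the cell count. I will take the biallelic fraction and genotyping rate from our normal pilot, and divide 400 by both. With placeholders of 0.20 and 0.80, I get 2,500 captured cells. I will send that on Friday, marked as provisional until the pilot supplies real values.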